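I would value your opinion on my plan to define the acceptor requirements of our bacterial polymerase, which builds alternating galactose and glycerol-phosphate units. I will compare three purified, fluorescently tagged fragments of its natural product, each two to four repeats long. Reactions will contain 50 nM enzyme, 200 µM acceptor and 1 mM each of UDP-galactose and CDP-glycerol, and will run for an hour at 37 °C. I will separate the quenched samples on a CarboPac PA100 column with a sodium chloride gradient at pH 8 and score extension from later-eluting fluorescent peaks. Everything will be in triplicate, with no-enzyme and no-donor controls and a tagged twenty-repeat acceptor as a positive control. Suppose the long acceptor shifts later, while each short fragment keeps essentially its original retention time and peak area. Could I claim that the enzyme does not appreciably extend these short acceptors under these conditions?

Each added glycerol phosphate brings another negative charge, but a small set of measurements of these alternating polymers on PA100 indicates that charge is a poor guide for short chains. The intervening galactose shortens retention by about as much as the glycerol phosphate lengthens it. That is an empirical property of this system, and it can conceal at least five added repeats.

Your donors supply only five repeats per acceptor on average, so an enzyme that extended nearly every molecule could give you the same retention time and fluorescent area as one that did nothing. Triplicates would agree in either case. The long acceptor proves that the enzyme works, but it lies in the size range where growth does delay elution, so it does not validate detection for the short ones.

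I would withhold the claim and make 25% polyacrylamide electrophoresis the readout for these three fragments. Load each reaction next to its no-enzyme control and look for new tagged bands, including the untreated fragments as size markers to establish the resolution. An unmoved HPLC peak with both donors present should be recorded as inconclusive.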